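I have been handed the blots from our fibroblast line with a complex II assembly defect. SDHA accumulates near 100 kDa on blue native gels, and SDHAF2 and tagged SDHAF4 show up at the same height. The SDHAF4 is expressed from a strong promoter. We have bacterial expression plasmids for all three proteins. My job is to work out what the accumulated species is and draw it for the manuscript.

I could add the masses, get about 100 kDa and draw a trimer. But SDHAF4 is small and disordered. Its complexes can run at 1.5 to 2 times their masses, and it can ladder into this region unaided. I need to see where each possibility really migrates.

1. I will list the free proteins, their self-oligomers, SDHA–SDHAF2, SDHA–SDHAF4 and the trimer, allowing for mixtures.
2. I will purify each protein and run serial dilutions on both native and SDS gels. A ladder that reduces to a single SDS band would suggest self-association.
3. Most of my effort goes into rebuilding the complexes, checking what they contain and loading them next to fibroblast extract. They stay at 4 °C, because the trimer can shed SDHAF2 overnight at room temperature. Commercial markers cannot replace these lanes.
4. I will probe from top to bottom for all three, compare cellular and purified ladders, and set aside candidates that run elsewhere. These proteins are soluble. With membrane proteins, I would first have to reproduce the detergent and lipid or mix the standard into extract.
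5. I need knockout and rescue lines with expression measured, since our promoter could be creating oligomers. SDHAF4 signal that survives SDHA loss probably never represented an SDHA complex.
6. I will co-immunoprecipitate across those lines and ask which band the binding follows.

If both SDHAF4-containing complexes sit near 150 kDa, my working assignment is SDHA–SDHAF2, possibly with free SDHA, and with SDHAF4 oligomers traveling alongside. I will draw contacts only where migration and binding agree, and mark what is inferred. Even a good match could hide an additional partner, and it would not establish that SDHAF4 ladders at natural levels.

Published positions conflict, with some placing all three complexes below 100 kDa. Anyone using these notes should check with standards on their own gel.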